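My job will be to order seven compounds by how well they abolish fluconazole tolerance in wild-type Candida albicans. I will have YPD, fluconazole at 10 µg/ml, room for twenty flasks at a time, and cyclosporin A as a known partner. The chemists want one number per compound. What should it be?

One number means choosing a moment in a long exposure. An early one is convenient, but responses often shrink as a challenge goes on or recurs. I remember that people repeating a social stress test can stop ruminating over it, possibly from lost novelty, while their hearts still speed up. My cultures could likewise remain bathed in drug and cease to decline. A kill rate would then send the chemists after a compound that leaves tolerance intact.

That analogy can't tell me which partners fade, or why. What is known, on limited evidence, is that cyclosporin A looks strong with fluconazole at 24 h and allows regrowth by 72 h, whereas brefeldin A starts no better and keeps counts at the detection limit. Speed relative to cyclosporin is therefore the wrong number.

I'll inoculate at 10⁵ CFU/ml, include untreated and single-drug flasks, and plate washed cells at 0, 24, 48 and 72 h. Late samples will need both 100 µl undiluted and plenty of dilutions. The chemists will get the starting log count minus the 72 h log count.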